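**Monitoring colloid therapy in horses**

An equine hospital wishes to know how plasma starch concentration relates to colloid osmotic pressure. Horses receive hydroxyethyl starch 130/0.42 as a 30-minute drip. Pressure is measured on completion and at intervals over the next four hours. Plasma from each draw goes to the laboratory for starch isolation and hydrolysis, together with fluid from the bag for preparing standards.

Report concentrations from the o-toluidine total-glucose assay at every draw, using bag standards processed like the plasma. Enzymatic assays miss hydroxyethylated glucose, whose share rises in circulation. Most of that rise can be complete before the drip ends, so even the earliest specimen cannot stand in for the bag.

Anticipate total-glucose results about 15–30% above enzymatic results, both on completion and four hours later. This guide derives from pigs and is no equine correction factor. Check it with paired assays, testing their agreement only on freshly spiked, ice-cold blank plasma processed immediately.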